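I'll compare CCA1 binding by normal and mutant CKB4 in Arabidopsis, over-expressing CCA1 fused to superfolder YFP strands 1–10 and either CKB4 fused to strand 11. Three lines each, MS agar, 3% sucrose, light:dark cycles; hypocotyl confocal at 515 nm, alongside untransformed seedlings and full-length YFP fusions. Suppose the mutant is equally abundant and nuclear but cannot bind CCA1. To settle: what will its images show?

Yellow fluorescence here reports that strand 11 has completed the strands 1–10 barrel and the chromophore has matured. It reports CCA1 binding only if the fragments need that binding to bring them together. The superfolder 1–10/11 split, however, assembles spontaneously, which is why it is used for tagging proteins and testing whether they share a compartment.

With both fusions over-expressed and concentrated in the nucleus, strand 11 on the mutant will meet the large fragment readily. Assembly is effectively irreversible, so fluorescent product accumulates over the proteins' lifetimes. Genuine binding could speed assembly and make normal CKB4 somewhat brighter, but a dark mutant would require unassisted assembly to be much slower than protein turnover. That is unlikely at these expression levels.

Chloroplast and cell-wall autofluorescence could also contribute, but should be small in a suitable YFP window and distinguishable from nuclei. Untransformed seedlings cover that possibility, while full-length YFP fusions show localisation. Neither reveals what the two fragments do without an interaction, so both controls would look satisfactory.

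The mutant's images will most likely show clear yellow nuclear fluorescence, similar to that of normal CKB4 or somewhat weaker, falsely suggesting that it still binds CCA1. An unrelated nuclear protein carrying strand 11, expressed at a matched level with the CCA1 fusion, would expose this background. To compare binding, use FRET-FLIM with intact fluorophores or co-immunoprecipitation with ordinary epitope tags, sampling at the same time in the light:dark cycle. The split-YFP lines are unsuitable for that immunoprecipitation, because the assembled YFP would itself tether the two proteins.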